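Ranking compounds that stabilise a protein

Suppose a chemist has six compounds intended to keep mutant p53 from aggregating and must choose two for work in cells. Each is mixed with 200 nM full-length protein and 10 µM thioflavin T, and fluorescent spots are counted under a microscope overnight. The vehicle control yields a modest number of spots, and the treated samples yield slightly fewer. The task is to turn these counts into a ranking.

The dye is in fiftyfold excess while the protein assembles. At 10 µM, thioflavin T can itself suppress p53 aggregation, so even the vehicle control may be inhibited, distorting the ranking. Repeat with 1 µM, which can reveal single aggregates without appreciable interference. Since that value is not guaranteed for every system, grow vehicle samples with 0, 0.5, 1, 5 and 10 µM dye, equalise the dye at the end, and compare spot number, area and brightness. Rank the compounds at the lowest level that shows spots live and reproduces dye-free growth.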